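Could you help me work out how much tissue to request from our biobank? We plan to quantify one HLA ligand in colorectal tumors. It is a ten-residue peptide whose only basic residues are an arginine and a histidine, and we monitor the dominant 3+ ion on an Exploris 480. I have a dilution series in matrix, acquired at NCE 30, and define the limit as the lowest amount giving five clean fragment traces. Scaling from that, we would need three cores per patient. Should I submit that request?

Wait until you have checked the collision energy, because your tissue estimate depends on it. Your ion has more charges than it has Arg, Lys and His residues. Short 3+ ions like this can perform best around NCE 15, even when their 2+ forms prefer the mid-twenties. The likely cause is a loosely held proton that makes cleavage easy. Needing five traces is no reason to compromise at 23, since all five may be stronger in the teens.

First, infuse the synthetic peptide and collect five scans at each NCE from 4 to 42, two units apart, in randomized order. Average them and rank the fragments of at least three residues, omitting precursor-derived signals. Select the energy at which the fifth-ranked intensity peaks, regardless of how much precursor remains.

Next, divide that intensity by the fifth-ranked intensity at 30. A ratio of 1.5 or more, with p below 0.05 in a one-sided Welch's test, is a clear benefit.

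Finally, repeat your matrix dilution series at the selected energy and calculate the request from that limit. Background matters too, so the infusion gain alone cannot tell you how many cores you will save.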